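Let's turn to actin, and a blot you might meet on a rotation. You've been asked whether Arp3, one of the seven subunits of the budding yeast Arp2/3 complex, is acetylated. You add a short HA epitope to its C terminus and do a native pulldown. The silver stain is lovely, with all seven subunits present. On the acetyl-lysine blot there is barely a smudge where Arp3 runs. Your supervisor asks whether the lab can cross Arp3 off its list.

Not yet, because so far you have only tested Arp3-HA. Adding something to the end of a protein can suppress its modification, even when the complex assembles and the cells grow. The septin Shs1 is the example to remember. It shows far less acetylation with GFP on its C terminus than when it comes down untagged with Cdc11, and even a short HA tag seems to interfere. And don't tell me your lysines are far from the tag. An end can be required for acetylation somewhere else.

The experiment you need, if you do only one more, is to restore ordinary Arp3 and put the handle on another subunit.

Think about which. Arp3 is roughly 50 kDa. Add GFP to a subunit of about 20 kDa and you've parked your bait on top of your target. A fusion to Arc40 should run near 70, so try that, and check that it brings down plenty of Arp3. Use nanobody beads, so that antibody heavy chain doesn't cover your band.

Lyse gently and choose washes that keep all seven subunits together. Put part of the eluate on a silver-stained gel and save the rest for blots. Adjust the gel until you can actually see Arp3 separated from Arp2, and confirm the band by mass spectrometry. Then probe with two unrelated acetyl-lysine antibodies, since one may see sites the other misses.

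Now divide the signal at native Arp3 by the quantity of Arp3 recovered, and do the same for your HA sample on the same blot. A clearly higher value for the native protein means the fusion was misleading you. A blank at Arc40-GFP settles nothing about Arc40.

Might both Arp3 samples be faint? Certainly. We're generalizing from qualitative evidence on one septin, and many proteins may tolerate tags. The new bait could have effects too, so try a second partner before closing the question.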